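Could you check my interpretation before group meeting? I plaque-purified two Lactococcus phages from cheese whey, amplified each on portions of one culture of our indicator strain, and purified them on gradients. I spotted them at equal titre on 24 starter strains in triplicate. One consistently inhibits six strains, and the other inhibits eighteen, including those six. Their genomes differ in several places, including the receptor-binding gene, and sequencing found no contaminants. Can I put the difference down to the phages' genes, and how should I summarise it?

Yes, that is the reasonable reading. Such comparisons become misleading when the stocks were last grown on different strains, because the producing strain can alter a spot range severalfold without changing the phage sequence. Yours both came from one indicator culture, so that variable is already controlled, and you can compare them as they stand.

Report coverage as 25% and 75%, and show the table of strains with clear and turbid zones distinguished. For overlap, use Dice similarity, which is twice the shared count divided by the sum of the two counts. Yours is 12/24, or 0.50. Add that the narrower range lies entirely within the broader one, and give the propagation strain and titre in the legend.

Describe the result as inhibition, since a concentrated drop can clear a lawn without the phage multiplying. If you want to claim infection, plate dilutions and look for individual plaques. The receptor-binding gene is a sensible candidate to follow up, although the other genetic differences could also contribute.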